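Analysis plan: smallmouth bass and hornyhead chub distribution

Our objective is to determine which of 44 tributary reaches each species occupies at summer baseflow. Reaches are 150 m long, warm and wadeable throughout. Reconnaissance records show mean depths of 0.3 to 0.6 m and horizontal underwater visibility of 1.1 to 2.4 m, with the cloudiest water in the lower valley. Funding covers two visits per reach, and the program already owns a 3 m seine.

Snorkel surveys will supply the primary data wherever visibility exceeds 1 m, including the lower valley. For such fishes, snorkeling often yields two to three times the detections of a small seine. Netting the hazier reaches would probably add false absences, because reduced clarity impairs seining too, and greater depth aids only snorkeling.

Observers will move upstream at about 2 m per minute. An occupancy model will relate detection p to species, clarity, depth, depth squared, velocity and temperature. We will report the miss probability, (1 − p)², with uncertainty intervals.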